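Dear student,

Half a degree can decide whether a worm mutation seems to do anything. Rebuilt in a clean strain, a real suppressor of heat-sensitive lethality may save almost no embryos at the screening temperature, possibly for want of helper variants, yet work when slightly cooler. Conditions chosen around a strong performer can erase a modest one. Your experiment brought this to mind.

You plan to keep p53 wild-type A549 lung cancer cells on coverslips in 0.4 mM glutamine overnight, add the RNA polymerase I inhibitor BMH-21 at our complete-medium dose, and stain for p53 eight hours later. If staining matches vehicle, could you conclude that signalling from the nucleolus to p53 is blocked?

You too are letting one inherited setting give a yes or no, so anything under threshold becomes no. Your dose is the screening temperature, and your underfed cells are the rebuilt strain. You might call a working pathway blocked.

With the inhibitor CX-5461, glutamine-deprived colorectal cells can show no pre-rRNA fall or p53 rise at 1 µM, while still making the relay proteins uL5 and uL18. About 10 µM can restore both. The resistance is unexplained, and I only suspect that more drug will help in your system. Titrate BMH-21 to about ten times our dose in 0.4 and 4 mM glutamine, measuring pre-rRNA and p53. Check any rescue by uL5/uL18 knockdown, and pursue a block only where pre-rRNA falls without p53 rising.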